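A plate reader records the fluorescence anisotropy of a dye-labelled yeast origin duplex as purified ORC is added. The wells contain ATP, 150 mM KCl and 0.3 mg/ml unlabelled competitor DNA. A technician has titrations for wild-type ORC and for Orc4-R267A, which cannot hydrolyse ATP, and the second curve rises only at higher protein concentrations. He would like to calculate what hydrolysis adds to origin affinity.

Anisotropy rises because bound DNA tumbles more slowly. If binding leaves dye brightness unchanged, the bound fraction is f = (r − r_free)/(r_bound − r_free). Anything that weakens binding lowers f.

Now split the tempting comparison into two factors:

f(mutant, ATP)/f(wild type, ATP) = [f(wild type, ATPγS)/f(wild type, ATP)] × [f(mutant, ATP)/f(wild type, ATPγS)].

The first factor estimates the effect of suppressing hydrolysis and should be near one. The second compares two complexes that both hydrolyse poorly, so a shortfall there reflects something else. Although R267A footprints normally in mild buffer, it lacks the roughly sevenfold ATP stimulation in stringent gel shifts. Using the whole product would blame that binding defect on hydrolysis.

The technician should therefore titrate wild type with ATPγS beside wild type with ATP and report the first factor below saturation. He should check ATPγS turnover during long readings.

The defect is documented for one origin, and buffer effects have not been separated from assay format. To check it in his wells, he should divide each protein's binding with ATP by its binding in an apyrase-treated mixture without added nucleotide. A ratio near one means stimulation is lost.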